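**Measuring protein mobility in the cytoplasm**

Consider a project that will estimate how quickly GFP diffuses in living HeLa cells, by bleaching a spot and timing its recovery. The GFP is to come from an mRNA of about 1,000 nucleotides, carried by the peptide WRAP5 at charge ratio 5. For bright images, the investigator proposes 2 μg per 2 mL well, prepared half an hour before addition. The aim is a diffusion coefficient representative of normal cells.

A diffusion coefficient describes normal cytoplasm only if the cells are healthy, and brightness does not establish that. The proposed fresh dose damages HeLa membranes, releasing about 20% or more of their lactate dehydrogenase (LDH). Toxicity begins at 20%, calculated as 100 × (treated − untreated) ÷ (lysed − untreated), with 0.1% Triton as the lysing agent.

The simplest remedy is to give 1 μg, a nontoxic dose. Combine it with 3 nmol of WRAP5 in a total of 200 μL of 5% glucose, wait 30 minutes, and allow four hours of serum-free uptake.

Where more GFP is needed, mixed particles can be held at 4 °C for 30 days. They then cause very little release at 2 μg and still express, although their advantage over a smaller dose remains unproven. Test them against fresh 2 and 1 μg from identical stocks on a single plate and blot. Aging is worthwhile only when fresh 2 μg is toxic and two aged batches are both nontoxic and more productive than fresh 1 μg. Unless this comparison supports a higher dose, collect the recovery curves from cells given fresh 1 μg.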